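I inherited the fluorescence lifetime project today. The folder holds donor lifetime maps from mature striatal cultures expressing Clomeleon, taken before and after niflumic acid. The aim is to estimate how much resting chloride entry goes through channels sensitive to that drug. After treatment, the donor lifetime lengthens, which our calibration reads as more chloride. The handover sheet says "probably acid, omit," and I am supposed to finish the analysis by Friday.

Lifetime frees me from worrying about expression level, but both protons and chloride act on the YFP acceptor, so these maps cannot separate them. Nor does the direction of the change settle it. If the drug depolarizes these cells, chloride could enter faster through the channels it misses. About 10 mV would raise the passive equilibrium level by half.

Before omitting anything, I need a repeat with bath chloride cut to about 8 mM using gluconate. I will let the lifetime stabilize in tetrodotoxin and vehicle, then add the drug alone. If the lengthening goes away, I will favor influx. If it stays, I will pursue pH or stray fluorescence. Sister dishes will get a pH dye, since the substitution could itself alter pH.

I also need current-clamp recordings during wash-in. With gramicidin patches, I can check that voltage lies above chloride reversal, as passive entry demands.

Depolarization is only a hypothesis for this drug. If it shows up, I will clamp the voltage and see whether the lifetime still changes.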